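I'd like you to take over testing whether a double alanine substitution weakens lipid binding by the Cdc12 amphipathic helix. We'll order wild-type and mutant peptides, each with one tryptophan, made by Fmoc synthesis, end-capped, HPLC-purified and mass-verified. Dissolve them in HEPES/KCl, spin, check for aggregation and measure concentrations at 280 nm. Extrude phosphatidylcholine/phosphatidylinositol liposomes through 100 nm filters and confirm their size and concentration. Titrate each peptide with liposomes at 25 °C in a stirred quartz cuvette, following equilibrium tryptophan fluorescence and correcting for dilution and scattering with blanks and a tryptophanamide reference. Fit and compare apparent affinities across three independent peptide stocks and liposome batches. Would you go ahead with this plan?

Before taking this on, I would look for anything that could shift one peptide's apparent affinity relative to the other's. Synthesis and HPLC purification usually leave trifluoroacetate, which adds weight and can acidify a solution. Here, concentrations come from absorbance, and at the roughly micromolar peptide levels used for fluorescence, the counterion should be overwhelmed by HEPES and KCl. I see no need for salt exchange. Capping removes terminal charges that could distort binding, and it is the same for both peptides.

Tryptophan is more than a reporter, since it favours the membrane interface and contributes to binding. However, both peptides carry one, and the question is comparative. The substitution might alter the brightness of the bound state, but fitting each curve with its own amplitude separates that from affinity. If the mutant barely approaches saturation, the result would be a limit on its affinity, which could still answer the question.

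Liposomes scatter light as well as bind peptide, both adding background and attenuating the true emission. The blanks address the first effect and tryptophanamide addresses the second. Amphipathic peptides can also self-associate or stick to quartz and stir bars. Aggregation is checked, concentrations are measured after spinning, and modest adsorption should mainly affect amplitude when lipid is in excess. Serious ongoing loss or bleaching should show up as a failure to reach a steady signal.

Finally, I considered whether these vesicles suit the question. Phosphatidylinositol supplies negative charge, and typical unsaturated preparations are fluid at 25 °C. Assembled septins prefer much gentler curvature, but this experiment compares isolated helices on the same characterised membranes, so that difference does not undermine it.

I am fairly confident that the remaining risks are small for a comparison of apparent affinities under these conditions. I would go ahead as planned.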